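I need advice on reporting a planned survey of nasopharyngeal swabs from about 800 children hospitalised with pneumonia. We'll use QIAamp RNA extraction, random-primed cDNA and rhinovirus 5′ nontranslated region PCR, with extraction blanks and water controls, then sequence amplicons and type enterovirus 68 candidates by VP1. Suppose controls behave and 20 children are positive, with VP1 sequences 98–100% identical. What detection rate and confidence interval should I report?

The one feature that might give pause is the similarity of the sequences, since carry-over from a strong sample can produce a cluster of matching positives. For that to inflate your count appreciably, template would have to reach several patient samples while sparing the extraction blanks and water controls. Stray amplicon from the screening PCR would not supply a VP1 sequence, because that is a different part of the genome. A single contaminating source would also give essentially identical sequences, whereas 2% divergence means roughly 6 to 18 differences, depending on how much of VP1 you read. Enterovirus 68 circulating in one area over a season or two is normally this similar, including some identical pairs. With clean controls and VP1 confirmation, there is no reason to discount any of the 20.

The calculation is then a simple binomial proportion, with each child counted once. Twenty out of 800 is 2.5%, and the Wilson method suits a proportion this small better than the symmetrical normal approximation. It gives 95% limits of 1.6% and 3.8%; the exact Clopper-Pearson interval is almost the same, at about 1.5% to 3.8%. Recalculate with the actual number tested, and state the assay and sampling period alongside it.

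Report that enterovirus 68 was detected in 20 of 800 children hospitalised with pneumonia, a detection rate of 2.5% (95% Wilson confidence interval 1.6–3.8%).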